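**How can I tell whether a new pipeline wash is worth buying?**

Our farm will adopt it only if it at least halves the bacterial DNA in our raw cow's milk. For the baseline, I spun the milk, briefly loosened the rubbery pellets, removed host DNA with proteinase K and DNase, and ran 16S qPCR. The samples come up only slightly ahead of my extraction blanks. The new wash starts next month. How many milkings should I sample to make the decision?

**Best answer**

Fix the preparation before calculating sample size. So close to the blanks, background can hide a halving, and your rubbery pellets suggest you are giving away signal.

That rubber is casein, which probably obstructs proteinase K. Prevent it by stirring 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into 45 mL milk, then centrifuging at 13,000 × g for 20 minutes at 4 °C. Expect roughly three to four times the signal you would get by briefly applying EDTA to the finished pellet. That estimate is not widely confirmed, so try both on replicates of one milking, with blanks and dilutions to check inhibition.

Then **collect a new baseline**. Comparing your old preparations with improved ones could make a wash that halves the load appear to increase it.

Once samples clear the blanks, a halving corresponds to about one cycle at near-perfect efficiency. For 80% power to distinguish that from no change at the 5% level, allow roughly 16 × s² independent milkings per wash, where s is the between-milking standard deviation of Ct.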